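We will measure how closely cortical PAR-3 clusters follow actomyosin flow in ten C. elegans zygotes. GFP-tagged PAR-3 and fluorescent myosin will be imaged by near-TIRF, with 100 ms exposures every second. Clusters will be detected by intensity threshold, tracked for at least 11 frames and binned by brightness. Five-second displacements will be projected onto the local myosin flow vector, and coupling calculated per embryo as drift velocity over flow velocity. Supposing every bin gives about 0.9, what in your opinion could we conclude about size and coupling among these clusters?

The comparison is between individual cluster displacements and a myosin flow field that is averaged over some area. Smoothing, or noise in the flow direction, can bias the ratio, so 0.9 need not mean a real 10% slip. However, all bins share the same reference within each embryo. That error should largely cancel between bins unless they occupy regions where flow is estimated very differently, and it would then have to offset a real size dependence almost exactly to produce a flat result.

Dim clusters also diffuse more and are localized less precisely than bright ones. At a flow of roughly 0.1 µm per second, five seconds gives about 0.5 µm of drift, and random motion may be comparable in a single step. Signed projections of random motion average to zero, however, so this mainly widens the scatter without creating apparent coupling.

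Selection does not cancel in the same way. The threshold and the 11-frame minimum exclude monomers and small, short-lived or rapidly diffusing oligomers, so the dimmest bin represents the more stable members of its size class. This would matter for a claim about all PAR-3, but it does not undermine a measurement of the clusters actually tracked.

The supported conclusion is that, among detectable clusters persisting for about ten seconds or longer, coupling is strong and shows no appreciable dependence on size, as judged by brightness. They drift at about 90% of the local myosin velocity, and larger ones are carried no more efficiently. Size could still affect total transport through membrane residence time, or affect coupling below the detection limit.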